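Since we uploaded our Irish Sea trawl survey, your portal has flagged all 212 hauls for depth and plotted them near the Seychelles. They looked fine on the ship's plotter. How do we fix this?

Your latitude and longitude are almost certainly swapped. A haul at 54°N, 5°W becomes 5°S, 54°E, near the Seychelles, and its depth is then checked against the wrong seabed.

1. Check that decimalLatitude is about 52 to 55 and decimalLongitude about -3 to -6.5, keeping the minus sign.
2. If they are reversed, swap them, including start and end positions. If the file is right, correct the upload's column mapping. Any footprintWKT needs longitude first.
3. Plot a few hauls, then republish the same dataset with the same identifiers to avoid duplicates.

The depth flags should clear after reprocessing. If any remain, check that depths are positive metres and that the plotter's minutes were converted, so that 54°30′ reads 54.5.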